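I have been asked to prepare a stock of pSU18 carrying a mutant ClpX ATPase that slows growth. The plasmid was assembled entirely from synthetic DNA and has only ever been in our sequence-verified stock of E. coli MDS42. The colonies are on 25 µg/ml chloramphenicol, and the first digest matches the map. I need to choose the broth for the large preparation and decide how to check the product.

A burdensome gene in this vector makes me pause. In hosts carrying IS10, routine chloramphenicol doses can select an insertion just upstream of cat, adding 1.3 kb to the backbone while sparing the insert. There I would select at about 10 µg/ml from the start. But MDS42 has been stripped of insertion sequences, our stock is verified, and this DNA has seen no other host. There is no source of IS10. I will stay at 25 µg/ml, then run my usual digest and sequence the gene to catch deletions or mutations.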